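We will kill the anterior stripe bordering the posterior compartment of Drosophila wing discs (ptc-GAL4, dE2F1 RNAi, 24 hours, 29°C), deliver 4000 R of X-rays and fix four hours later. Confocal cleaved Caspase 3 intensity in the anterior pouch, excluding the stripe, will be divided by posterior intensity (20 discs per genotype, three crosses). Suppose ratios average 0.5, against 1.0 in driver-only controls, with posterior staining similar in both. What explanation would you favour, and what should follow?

The obvious reading is that dying cells in the stripe protect their anterior neighbours from radiation-induced apoptosis, roughly halving the caspase signal.

A ratio can also fall because its denominator rises, so extra posterior death could mimic anterior protection. However, posterior staining is similar in both genotypes, which places the change in the anterior pouch. The control ratio of 1.0 shows that the compartments normally respond alike, and comparison within each disc cancels most variation in staining and dose. Including the dying stripe by accident would raise the ratio, so that cannot explain the fall either.

The next step is to kill the stripe another way, such as by brief hid or reaper expression, with the driver domain marked by GFP. Protection should recur if it is a general response to dying cells. TUNEL staining should confirm fewer deaths, and reducing candidate survival factors, such as bantam, would begin to identify the mechanism.

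The favoured explanation remains that the dying stripe makes nearby anterior cells more resistant to radiation-induced apoptosis.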